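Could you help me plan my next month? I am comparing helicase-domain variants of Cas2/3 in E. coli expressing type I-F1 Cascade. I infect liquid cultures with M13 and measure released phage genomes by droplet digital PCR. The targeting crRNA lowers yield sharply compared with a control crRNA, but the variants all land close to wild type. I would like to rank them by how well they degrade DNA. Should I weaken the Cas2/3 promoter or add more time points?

Hold off on both. I-F1 Cascade can suppress M13 by itself, so fewer released genomes need not mean that any were degraded. Your control crRNA removes binding along with cutting, and a weaker promoter cannot help if Cas2/3 is dispensable.

1. Find out what lowers the yield. Test the targeting crRNA with no Cas proteins, Cas2/3 only, Cascade only, and the whole system. The evidence for binding-only protection comes from one system, and the mechanism is unsettled, so this check matters. If suppression requires Cas2/3, keep your assay. If Cascade alone equals the whole system, your data say nothing about the variants, and you should continue below.

2. Put the PAM and a full-length, perfectly matched protospacer on a multicopy plasmid. Avoid PAM-distal mismatches, which can preserve binding while preventing cleavage.

3. Transform that plasmid and a non-target counterpart separately into every variant, wild type, Cascade alone and, ideally, a nuclease-dead strain. Spread serial dilutions on plates containing inducer and antibiotics for all plasmids. Do this independently at least three times.

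4. Calculate interference = non-target colonies per microgram ÷ target colonies per microgram.

5. Judge every score against Cascade alone. This matters most, because Cascade has a marked partial effect on plasmids, and a ratio above one could still come from a dead enzyme. Make sure wild type exceeds that baseline by clearly more than replicate scatter, then rank variants by their excess over it.

6. Verify the key variants biochemically, as colonies are indirect evidence. Incubate 5 nM target plasmid, 30 nM Cascade and up to 1 µM Cas2/3 for an hour at 37 °C. Wild type should nick without ATP, degrade with 2 mM ATP and a regenerating system, and spare non-target DNA. Try cobalt, manganese and nickel, since magnesium may support only the ATPase.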